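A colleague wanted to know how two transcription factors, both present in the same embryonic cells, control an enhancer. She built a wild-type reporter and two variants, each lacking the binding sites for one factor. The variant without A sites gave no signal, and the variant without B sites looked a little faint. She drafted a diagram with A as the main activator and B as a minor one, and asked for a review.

Mutate both sets of sites in one reporter before assigning either role, even though the A mutant is already blank. A may work by stopping B from repressing. B's sites would then look inert, or mildly activating, as long as A's sites were intact.

Stain all four reporters together and normalize to a co-stained reference. If the double mutant restores expression, the A sites counter repression through the B sites. If it stays blank, A remains a plausible activator, although it could be blocking an untested repressor.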